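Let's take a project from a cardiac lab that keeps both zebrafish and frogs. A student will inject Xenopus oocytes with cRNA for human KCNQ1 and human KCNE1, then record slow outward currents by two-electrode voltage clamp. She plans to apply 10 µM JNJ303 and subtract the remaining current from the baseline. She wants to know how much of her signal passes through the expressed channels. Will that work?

You may remember that this drug can mislead us. In an adult zebrafish ventricle, 10 µM JNJ303 prolongs the action potential even though it barely blocks expressed zebrafish Kv7.1/KCNE1. Someone who sees only a longer action potential there cannot say that IKs was responsible.

Now look at what our student is injecting. Both subunits are human, and JNJ303 blocks that channel potently. She is also measuring the current directly under voltage clamp, so she has no need to infer it from a waveform shaped by many currents. The concern about fish hearts does not apply.

She should therefore do the ordinary experiment. She records a stable baseline with a fixed series of depolarizing steps, washes in the drug, waits for inhibition to level off, and repeats the same steps. Subtracting the second set of traces from the first gives the JNJ303-sensitive current. Vehicle recordings track rundown, and uninjected oocytes show the background, just as in any expression study.

So tell her to go ahead with JNJ303 and use that difference as her measure of human Kv7.1/KCNE1 current.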